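Putting copper and zinc back into the stripped enzyme SOD1 is meant to reveal what the metals do for it. Activity returns, and the protein may stop clumping altogether. Yet the procedure can also oxidize its sulfur groups, and this unnoticed change may account for some of the protection attributed to the metals.

The difficulty reaches well beyond proteins. A reactive step can alter more than its target, leaving researchers to study something of their own making.

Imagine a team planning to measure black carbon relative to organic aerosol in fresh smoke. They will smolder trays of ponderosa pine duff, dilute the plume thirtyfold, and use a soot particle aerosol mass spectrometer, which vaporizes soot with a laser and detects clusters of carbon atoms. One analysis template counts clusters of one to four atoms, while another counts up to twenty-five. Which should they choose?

The longer list sounds more complete. But the laser, like the metal treatment, acts on more than it was meant to. Smoldering yields particles rich in organic matter and poor in soot, and the beam probably chars some of that matter. Clusters of five or more atoms can then provide about 90% of the apparent soot signal, making the fire seem roughly ten times sootier than it is.

Biochemists can turn to protein that acquired its metals in cells. The smoke team cannot do without the laser, and subtracting laser-off readings won't remove ions that the laser creates.

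They should choose the four-atom template, calibrate on the same four ions, and divide by organic aerosol measured while the laser is on. Even extending the count to five admits the largest source of excess. Because the cutoff rests on limited testing, they should also collect filters for independent thermal-optical carbon analysis, which should agree with the ratio from C₁⁺ through C₄⁺.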